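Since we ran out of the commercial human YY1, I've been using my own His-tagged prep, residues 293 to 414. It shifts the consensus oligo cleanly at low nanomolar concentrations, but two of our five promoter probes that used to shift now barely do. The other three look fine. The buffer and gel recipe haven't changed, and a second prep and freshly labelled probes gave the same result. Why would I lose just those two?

The likeliest reason is the truncation. Residues 293 to 414 cover just the four zinc fingers, whereas the commercial YY1 was probably full length (check the datasheet). The fingers are enough for a good consensus site, but the rest of the protein can affect affinity and complex stability, which would show first at marginal sites.

I'd consider the causes in this order:

1. Those two sites need the longer protein. See whether they match the consensus less well than the other three, then compare your fragment with full-length YY1. In vitro translated protein is a quick source, with unprogrammed lysate as the control.

2. They are simply weaker sites, and you're adding less active protein than before. Titrate from 1 nM to 1 µM beside a working probe, and try a quarter of your usual competitor DNA. Confirm any recovered shift with unlabelled wild-type and mutant competitors.

3. The old shifts depended on something else in the commercial prep. A copurifying protein or modification is plausible if it came from mammalian or insect cells. If full-length YY1 also fails, try nuclear extract with a YY1 supershift.

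Run the titration first, since you have everything for it, but I'd move to full-length protein for all five probes to keep the results comparable with your earlier ones. Don't score those two as nonbinders from the fragment alone.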